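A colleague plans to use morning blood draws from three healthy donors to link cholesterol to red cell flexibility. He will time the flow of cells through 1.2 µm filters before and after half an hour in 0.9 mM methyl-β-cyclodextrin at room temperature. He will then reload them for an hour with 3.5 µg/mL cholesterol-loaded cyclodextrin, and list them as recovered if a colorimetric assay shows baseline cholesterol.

The last step would pass cells that are still impaired. This reloading brings cholesterol content fully back, yet the cholesterol-enriched rim domains remain absent and filtration stays roughly as poor as after depletion. He should time the reloaded cells through the filters too, expecting little or no improvement. That outcome would not rule out a role for cholesterol, since its distribution has not been restored. Approve the plan once it reserves "recovered" for cells whose content and filtration both match the donor's untreated sample.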